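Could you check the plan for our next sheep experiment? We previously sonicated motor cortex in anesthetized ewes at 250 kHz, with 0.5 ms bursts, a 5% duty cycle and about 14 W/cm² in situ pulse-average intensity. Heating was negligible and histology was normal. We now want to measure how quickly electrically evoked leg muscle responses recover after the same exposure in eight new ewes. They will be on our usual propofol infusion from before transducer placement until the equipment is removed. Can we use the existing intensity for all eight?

Yes, keep your existing intensity. Settings need to be lowered animal by animal when sheep are sonicated awake, because they may shake their heads or move suddenly at doses that do no tissue damage. Your ewes will be anesthetized for every exposure, so that reason for reducing the dose does not apply.

Check the transducer's output in water first. With skull intensity transmission of about 0.26, you need roughly 54 W/cm² in free water to reach 14 W/cm² in situ. Keep the beam path, sonication length and spacing the same, so that your earlier heating and histology checks remain relevant.

Hold anesthetic depth and body temperature steady, since both affect evoked responses. Collect a stable baseline from both legs, sonicate, and continue evoking responses at fixed intervals until they return to baseline. Include off-target runs at the same intensity and runs without ultrasound, in random order, allowing recovery between them. Plot percentage change from baseline against time for each ewe, and read the recovery time from those curves alongside the controls.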